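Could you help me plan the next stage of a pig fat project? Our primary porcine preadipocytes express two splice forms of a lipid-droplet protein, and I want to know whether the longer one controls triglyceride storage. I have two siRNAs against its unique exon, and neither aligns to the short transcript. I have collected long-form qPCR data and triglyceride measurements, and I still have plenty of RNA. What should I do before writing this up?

Start by measuring the short form and a shared region in every saved sample. A clean alignment does not guarantee an unchanged sibling. It often goes up or down reproducibly, depending on the siRNA, though generally less than the target. The mechanism is unsettled and the evidence comes from a narrow range of cells, so only your own pilot can establish direction and size.

Next, expand to four separately tested siRNAs. Include short-form knockdown, a pool against both forms, and duplicate independent non-targeting transfections. Perform the experiment three times, measuring both forms throughout, and trust shifts that repeat beyond the spread of your controls.

Use 2^(−ΔΔCt) to obtain the long-form level T and short-form level S, then tabulate these with T/S beside triglyceride content. A moving short form is acceptable if the long form drops both against control and relative to it. If they drop alike, describe that as whole-gene knockdown.

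You can credit the long form most confidently if storage changes regardless of the short form's direction, and short-form knockdown behaves differently. Otherwise, acknowledge sibling changes and off-target effects as alternatives.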